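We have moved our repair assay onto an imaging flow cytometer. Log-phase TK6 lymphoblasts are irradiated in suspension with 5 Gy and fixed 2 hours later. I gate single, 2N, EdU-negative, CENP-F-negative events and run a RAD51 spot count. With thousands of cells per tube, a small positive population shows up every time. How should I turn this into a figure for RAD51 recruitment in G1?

Your cells had two hours to divide before fixation. Any irradiated in G2 or mitosis that did so put two damaged, EdU-negative daughters into your gate, however many events you collect.

Split sham and irradiated flasks between vehicle and nocodazole, present from 1 hour before exposure until fixation, including in washes. Use the lowest concentration that accumulates mitoses without anaphases or telophases in shams. Gate out mitotic and 4N events, and subtract each matching sham. After confirming that S/G2 foci survive the drug, credit G1 only with the response remaining under nocodazole.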